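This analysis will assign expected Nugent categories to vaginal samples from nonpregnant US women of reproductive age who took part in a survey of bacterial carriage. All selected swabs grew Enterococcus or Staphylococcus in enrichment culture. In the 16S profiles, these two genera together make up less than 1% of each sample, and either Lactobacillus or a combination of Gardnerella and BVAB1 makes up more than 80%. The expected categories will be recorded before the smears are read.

Although the cocci grew in culture, they account for under 1% of reads in every sample. Translating taxa into Nugent points misleads when Enterococcus or Staphylococcus dominates, because such communities most often score 0–3 despite a calculated 4–6. No sample here has that composition, and all are dominated by organisms the score handles well. We will therefore use the ordinary morphotype translation, predicting 0–3 for Lactobacillus-dominated samples and 7–10 for those dominated by Gardnerella and BVAB1. The smears will then be read blind as usual.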